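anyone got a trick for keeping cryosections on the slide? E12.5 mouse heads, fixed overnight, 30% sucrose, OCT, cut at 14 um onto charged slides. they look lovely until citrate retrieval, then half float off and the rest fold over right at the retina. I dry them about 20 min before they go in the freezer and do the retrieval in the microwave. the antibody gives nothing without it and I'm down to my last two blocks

Your best bet is much longer drying and no microwave. Twenty minutes is short for adhesion, and boiling lifts sections, especially around the eye. Dry fresh sections for 1 to 2 hours at room temperature before freezing. Before staining, thaw and dry them, bake for 30 to 60 minutes at 50 to 55 °C, then postfix in 4% PFA for 10 minutes and rinse. This is worth doing on slides already in the freezer, too.

Retrieve in preheated 10 mM citrate, pH 6, in a water bath at 70 to 80 °C for 30 minutes. Let the slides cool in the jar and wash without shaking. If the signal is weak, try 90 to 95 °C for 10 minutes.

Before cutting those blocks, test both temperatures on spare sections, with and without the postfix, since it can cost some signal. If they still lift, suspect the slides and use a fresh box of Superfrost Plus Gold or silane-coated ones. Cutting at 10 to 12 um also helps, and check that the retina lies flat at pickup, because wrinkles are where peeling starts.

The fallback is to thaw one head out of the OCT, retrieve it whole in hot citrate, then cryoprotect and embed again. Try that on spare tissue first.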